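## Why non-mobilized progenitors may need a different start

When growing human cDC1-like dendritic cells from non-mobilized adult blood, you might expect the cord or mobilized blood routine to carry over: pre-expand progenitors in cytokines, then differentiate them on OP9 feeders mixed with OP9 expressing human DLL1 (OP9-hDLL1). Instead, these progenitors fail to expand during a feeder-free week in cytokines. Plating them directly on feeders with the cocktail below gives more live cells, though whether timing or cytokines make the difference isn't established.

The feeders matter too. Replacing parental OP9 with human bone marrow mesenchymal stromal cells (MSCs) gives about ten times the live yield, with a higher proportion of cells bearing the cDC1 markers XCR1 and CLEC9A. The likely reason is that MSCs support progenitor growth while OP9-hDLL1 supplies the Notch signal for differentiation, although the swap also removes parental OP9 and lowers the irradiation dose for most feeders.

## Plate directly on MSCs and OP9-hDLL1

Skip pre-expansion and use MSCs in place of parental OP9. Irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy, mix them 3:1, and seed 3,000 cells per well in round-bottom 96-well plates. Use IMDM with 10% fetal calf serum and 50 μM β-mercaptoethanol.

After 24 hours, add 1,000 sorted CD34+c-KIT+ progenitors per well with 100 ng/mL FLT3L, 5 ng/mL each of SCF, TPO and GM-CSF, 1 ng/mL IL-7 and 0.5 ng/mL M-CSF. Replace half the medium, including cytokines, every six to seven days, and harvest at 14 to 21 days.

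Expect about 100-fold expansion by day 14. The product is a mixture containing about 60% dendritic cells. Plan on roughly 45 cDC1-like cells per input progenitor, counting broadly, since only some have the full cDC1 phenotype.

## Choose the feeders for your lab

This holds for healthy adult blood in small, serum-containing cultures. Whether the advantage extends to patient blood, serum-free medium, larger vessels or different MSC lots isn't established. For cord or mobilized blood, the usual protocols remain the right starting point.

Results differ between labs, and a serum-free OP9 system can also produce cDC1-like cells from non-mobilized blood, so check the gain yourself. Split progenitors from two or three donors among three conditions: your usual pre-expansion followed by OP9/OP9-hDLL1, direct plating on OP9/OP9-hDLL1, and direct plating on MSC/OP9-hDLL1. Match the cytokines between the direct conditions, keep feeder ratios at 3:1, and irradiate parental OP9 at 30 Gy. After each has had 14 days on feeders, count live cells and XCR1+CLEC9A+ cells per input progenitor. Adopt MSCs if they clearly win, and otherwise keep the simplest condition that supplies enough cells.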